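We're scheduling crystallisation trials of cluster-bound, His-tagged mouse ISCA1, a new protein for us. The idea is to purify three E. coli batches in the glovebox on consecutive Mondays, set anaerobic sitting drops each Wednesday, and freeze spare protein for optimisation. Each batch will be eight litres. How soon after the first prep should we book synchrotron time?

Best answer: Every date in that calendar depends on one untried preparation, repeated three times. Repeats insure you against accidents, but if a supposedly gentle condition disagrees with the protein, they can all fail together.

For you, that condition is the glovebox. It works for ISCA2, but ISCA1 can precipitate during anaerobic purification while surviving in air with almost all its [2Fe–2S]. You could reach your beamtime with nothing to mount. This isn't seen consistently across labs and has no known cause, so test it.

Add a pilot week, and choose the purification atmosphere independently of the one for your drops. Process half a pellet in cold air and half anaerobically, in matching buffers. Look at UV-visible spectra first, since an air-altered cluster can stay bound and would end up in your structure. Unlike spectra mean defaulting to the glovebox, while like spectra let you pick the better recovery of soluble holoprotein. If only air succeeds, allow time to confirm the cluster type by whole-cell Mössbauer. Book once the chosen material has kept its cluster through gel filtration and a trial freeze–thaw.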